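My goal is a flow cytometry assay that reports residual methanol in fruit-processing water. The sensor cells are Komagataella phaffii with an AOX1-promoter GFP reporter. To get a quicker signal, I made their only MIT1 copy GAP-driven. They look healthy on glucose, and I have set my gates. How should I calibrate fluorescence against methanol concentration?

The normal response to methanol concentration depends on MIT1 itself being induced. One GAP-driven copy undersupplies Mit1, so expect weaker AOX1-driven expression and slow methanol growth. A second can recover growth without recovering that response, so restore the native promoter for your sensor.

Before considering any GAP version, compare one to three verified copies with the induced native control, measuring MIT1 transcript, growth and formaldehyde clearance. Check target transcripts after two to three hours in 0, 0.01, 0.1 and 1% methanol. Native expression peaks near 0.1%, so calibrate fluorescence below that and dilute stronger samples.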